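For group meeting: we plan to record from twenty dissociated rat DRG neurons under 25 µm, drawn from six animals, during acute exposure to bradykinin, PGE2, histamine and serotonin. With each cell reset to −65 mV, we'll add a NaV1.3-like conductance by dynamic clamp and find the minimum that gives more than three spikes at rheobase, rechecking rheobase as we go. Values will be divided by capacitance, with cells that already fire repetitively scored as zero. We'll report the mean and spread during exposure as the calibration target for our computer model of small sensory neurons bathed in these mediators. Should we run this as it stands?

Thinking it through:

My first question is whether the measurement matches its intended use. You want to describe small neurons during mediator exposure, and that is what you are recording. The missing pre-exposure baseline would matter if you were claiming that the mediators shifted the threshold, but it isn't needed to calibrate the exposed state.

Next, the mediators may depolarise cells and change their input resistance, while the added conductance will itself move rheobase. Resetting to −65 mV and rechecking rheobase deal with most of this, provided the model is tested the same way. Dividing by capacitance reasonably accounts for size, and compact dissociated somata make good subjects for dynamic clamp.

Could the zeros swamp the result? If most cells fired repetitively on exposure, the mean would say little about the distance to that transition. But lowering rheobase is different from producing more than three spikes at rheobase, and I see no strong reason to expect nearly all cells to cross such a demanding criterion. For those that do, zero is the correct answer to how much conductance must be added.

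Small neurons also differ in their receptors, and bradykinin responses desensitise. A mixture of four mediators makes you less dependent on any one receptor, and the remaining variation between cells belongs in the population you want to model. Twenty cells from six animals should give a usable mean and a rougher estimate of spread, which is adequate for this purpose.

I'm fairly confident that none of these concerns calls for a redesign, so yes, run it as it stands. When calibrating, apply the same holding potential, spike criterion and zero scoring to the simulated cells.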